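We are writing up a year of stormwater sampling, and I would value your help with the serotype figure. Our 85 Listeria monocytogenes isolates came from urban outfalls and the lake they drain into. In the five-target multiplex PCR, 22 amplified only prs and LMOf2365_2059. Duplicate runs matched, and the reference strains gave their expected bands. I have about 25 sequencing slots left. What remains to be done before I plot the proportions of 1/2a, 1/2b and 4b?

Ordinarily you would count those 22 as 1/2b, but that risks overstating 1/2b at the expense of both other serotypes. Surface water can carry ST782, a 4b sequence type without LMOf2365_1900, as well as 1/2a strains in which lmo0737 has been lost and LMOf2365_2059 acquired. Each yields exactly your two bands. Matching duplicates and good controls show only that you detected the genes correctly.

Spend your slots on the 22. Run core-genome multilocus sequence typing with references of known serotype, and assign each isolate from its relatives. Skip the automated PCR serogroup, which repeats the gel's mistake. Lineage II placement with 1/2a references identifies the hidden 1/2a. Lineage I placement is insufficient until you know the clone, because ST782 shares that lineage with 1/2b. Full O and H serology is a sound substitute if any sequencing fails.

Plot the confirmed serotypes, showing leftovers as "PCR profile IIb, serotype unconfirmed." How often these exceptions occur in nature is unknown, so also state the fraction of checked isolates that you reassigned.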